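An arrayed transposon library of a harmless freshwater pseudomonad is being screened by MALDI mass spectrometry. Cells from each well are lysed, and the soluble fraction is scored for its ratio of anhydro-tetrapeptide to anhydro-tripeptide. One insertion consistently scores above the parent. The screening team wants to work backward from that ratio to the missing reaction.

The anhydro group marks these molecules as products of wall cleavage. Thus, tripeptide supply equals release from the wall plus trimming of released tetrapeptide. Periplasmic L,D-transpeptidases feed the first term, and cytoplasmic L,D-carboxypeptidase feeds the second. Losing either can raise the ratio, so test the terms separately. For the first, profile digested sacculi for lost tripeptide stems and 3-3 links. For the second, look for UDP-MurNAc-tetrapeptide, which accumulates provided Mpl accepts untrimmed stems. Then delete ampG in both strains to stop import. Any remaining anhydromuropeptide difference suggests action outside the cytoplasm.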